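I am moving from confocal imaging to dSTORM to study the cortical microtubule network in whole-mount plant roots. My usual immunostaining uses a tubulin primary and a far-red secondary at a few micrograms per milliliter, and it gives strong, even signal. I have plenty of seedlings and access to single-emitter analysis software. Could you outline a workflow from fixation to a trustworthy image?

A dSTORM image is assembled from individual flashes, each of which must stand apart from its neighbors and above the background. In roots, the wall forces you to illuminate deeper than TIRF would, lighting up dye beyond the focal plane. Some dyes are also always emitting, so crowded bundles give merged flashes. Your strong stain could therefore produce no recognizable filaments. The essential change is to use far less secondary, probably 0.04-0.1 µg/mL.

After fixation and a light wall digestion, treat the roots with sodium borohydride at 1 mg/mL for 20 minutes. Give every batch about 1 µg/mL primary. Then compare Alexa Fluor 647 F(ab')2 at 0.02, 0.04, 0.1 and 0.4 µg/mL, incubating for three hours at 37°C before washing and postfixing.

Add beads for drift correction and bring the illumination just under the critical angle. Acquire 20,000-30,000 frames at roughly 20 Hz, aiming for two to three frames per blink.

For each batch, calculate σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where σ is precision, s is the standard deviation of the point spread function, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Retain the last term, which can be the largest in tissue.

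Take the batch with the best precision that still shows continuous filaments. If you see haze and merged flashes, go lower. If clean flashes build fragmented lines, you have either gone too low or damaged the array.

Finally, superimpose about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. In a good preparation, expect both near 40 nm, single microtubules 50-60 nm wide, and separation of neighbors about 70 nm apart.

These concentrations rest on narrow evidence, and other groups report mixed outcomes. Let your own titration decide, and repeat it whenever the conjugate changes.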